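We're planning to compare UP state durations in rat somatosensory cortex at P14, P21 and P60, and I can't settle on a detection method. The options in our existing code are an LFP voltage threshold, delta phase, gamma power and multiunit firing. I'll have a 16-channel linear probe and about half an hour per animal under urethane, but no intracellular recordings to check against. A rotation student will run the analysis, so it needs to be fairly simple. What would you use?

I'd use multiunit firing pooled across channels. It tracks local activity directly, whereas LFP amplitude, polarity and gamma power change with age, and delta phase distorts durations.

1. Filter at 300 to 3,000 Hz and detect spikes at about four times the robust noise estimate.
2. Pool the cortical channels, covering comparable layers, and smooth over about 20 ms.
3. Set each animal's threshold at the trough between silent and active values in the log rate histogram.
4. Merge gaps under 50 ms, then discard events under 50 ms.

Have the student inspect a minute per animal against the LFP, and check that the age effect survives shifting the threshold. Pick that LFP channel per animal, since the polarity reversal can lie deeper at P14 and leave mid-depth channels nearly flat. Sparse P14 firing can split UP states, so also subsample adult spikes to match. Compare animal medians from epochs with clear slow oscillations, and fall back on gamma power at all ages if spiking is poor.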